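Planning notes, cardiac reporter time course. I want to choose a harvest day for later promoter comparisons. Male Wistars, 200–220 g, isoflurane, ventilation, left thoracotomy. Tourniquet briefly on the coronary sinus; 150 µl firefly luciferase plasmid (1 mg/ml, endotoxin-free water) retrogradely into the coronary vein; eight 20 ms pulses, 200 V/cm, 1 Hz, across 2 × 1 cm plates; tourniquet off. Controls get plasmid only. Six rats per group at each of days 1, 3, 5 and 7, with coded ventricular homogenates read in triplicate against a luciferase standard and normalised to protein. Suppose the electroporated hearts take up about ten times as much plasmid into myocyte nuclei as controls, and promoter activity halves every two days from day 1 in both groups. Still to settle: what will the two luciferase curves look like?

Firefly luciferase turns over within hours, while plasmid persists in non-dividing myocytes, so signal tracks nuclear plasmid multiplied by current promoter activity. Could pulse injury distort this? Some local damage and transient arrhythmia are possible, but 200 V/cm should mostly permeabilise reversibly. Erasing a tenfold advantage would mean losing about 90% of expressing cells, and acute losses would largely precede day 1, leaving the slope intact.

Expect two falling curves, parallel on a log scale and about tenfold apart. Relative to day 1 controls, electroporated hearts should read roughly 10, 5, 2.5 and 1.25 across the four harvests, and controls 1, 0.5, 0.25 and 0.125. Harvest on day 1 for the strongest signal.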